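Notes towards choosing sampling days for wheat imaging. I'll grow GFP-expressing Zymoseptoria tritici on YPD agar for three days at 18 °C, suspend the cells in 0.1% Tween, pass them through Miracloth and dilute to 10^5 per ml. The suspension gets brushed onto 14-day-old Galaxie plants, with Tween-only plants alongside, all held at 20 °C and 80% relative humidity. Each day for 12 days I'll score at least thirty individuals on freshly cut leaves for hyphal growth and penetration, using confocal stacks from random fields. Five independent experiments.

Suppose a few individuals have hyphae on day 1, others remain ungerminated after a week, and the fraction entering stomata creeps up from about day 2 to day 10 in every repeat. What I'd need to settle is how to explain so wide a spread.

My first thought is whether YPD-grown cells keep different time from spores formed in a leaf. They vary in size and reserves, which could shift germination. But to explain this spread, their culture history would have to stagger entry over eight days. Both spore types infect wheat through hyphae that must reach stomata, so I expect the source to affect the exact timing more than the overall pattern.

I also wonder whether losing surface cells could inflate the penetrated fraction, since I score different individuals daily. That would require substantial, progressive loss in all five experiments, which seems less likely than continued entry, especially with ungerminated cells still present after a week. Some of those may never germinate, so I won't assume they are all merely late.

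I would explain the spread as real asynchrony. Cells germinate at different times, land at different distances from stomata and grow across the surface for varying periods before entering. Those delays add together, so several stages coexist on one leaf, and days after inoculation are a poor guide to any individual's stage. I'll keep daily sampling for this time course and report the proportion at each stage. For later imaging, days 1, 2, 4, 7, 10 and 12 should cover the range.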